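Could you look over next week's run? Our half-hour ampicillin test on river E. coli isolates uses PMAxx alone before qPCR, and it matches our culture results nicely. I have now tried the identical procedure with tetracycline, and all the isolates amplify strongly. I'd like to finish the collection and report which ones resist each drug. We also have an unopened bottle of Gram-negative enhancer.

Those tetracycline results may be false resistance, since inhibited cells can still exclude dye. Compare no dye, PMAxx alone, and PMAxx with 1× enhancer on known resistant and susceptible strains, with and without each drug. Choose conditions where, after exposure, only the susceptible strain loses signal.

Tetracycline will probably need enhancer. Don't extend that change to ampicillin, where enhancer can silence resistant cells while live and heat-killed controls look perfect. Carry both drug-exposed strains through every run. This pattern has had little testing, so check your calls by broth microdilution.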